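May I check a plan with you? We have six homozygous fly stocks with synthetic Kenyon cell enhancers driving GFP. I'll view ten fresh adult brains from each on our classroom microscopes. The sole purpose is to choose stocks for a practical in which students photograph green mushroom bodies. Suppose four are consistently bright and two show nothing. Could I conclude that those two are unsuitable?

One might fear that classroom optics miss faint expression, but those are the instruments your students will use. Your plan does resemble a risky kind of test, in which a blank is read without checking that the signal's source exists. In an enhancer screen, a line with lost or altered Kenyon cells can get its enhancer wrongly labelled inactive.

That error needs a step from "this brain is dark" to a claim about why, and your decision contains no such step. Whether the enhancer is silent or the cells are missing, the students would have nothing green to photograph.

So yes, you could conclude that, without any co-staining. Use flies of the age you will supply to the class, record the two stocks as "no visible GFP on classroom microscopes", and expand the brightest of the other four.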